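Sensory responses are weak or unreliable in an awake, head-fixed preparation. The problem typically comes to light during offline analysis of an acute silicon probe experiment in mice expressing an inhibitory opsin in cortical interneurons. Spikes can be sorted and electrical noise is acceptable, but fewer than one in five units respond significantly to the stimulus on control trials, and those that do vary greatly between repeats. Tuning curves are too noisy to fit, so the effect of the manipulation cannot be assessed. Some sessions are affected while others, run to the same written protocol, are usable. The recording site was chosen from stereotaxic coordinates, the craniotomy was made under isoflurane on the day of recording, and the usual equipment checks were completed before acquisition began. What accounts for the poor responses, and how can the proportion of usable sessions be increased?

The likeliest cause is variable brain state, from residual isoflurane and surgical stress as well as ordinary swings in arousal. Next comes missing the responsive area, followed by cortical damage. All three can vary under an identical protocol, and existing data can often separate them.

State problems show up as responses that come and go across the whole probe, often improving later in the session. Split control trials by prestimulus low-frequency LFP power, pupil size or running, and see whether reliability improves within a state. The fix is to make the craniotomy a day earlier, seal it with silicone and habituate mice to the rig for several days. If same-day surgery is unavoidable, keep it brief and allow at least two to three hours of recovery.

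A targeting error gives healthy spontaneous firing but a consistently small or late evoked LFP, without a clear early layer 4 sink. Coordinates can miss by several hundred microns, enough to leave a small area or mismatch the stimulus and receptive fields. Map each mouse with intrinsic imaging and insert using vessel landmarks. Without imaging, use brief multiunit mapping penetrations, and confirm tracks with DiI.

Damage is suggested by quiet superficial channels, sparse firing with intermittent bursts, low yield, swelling or bleeding. Keep the craniotomy small and moist, cool it while drilling, insert at 1 to 2 microns per second and wait 30 minutes before recording.

The manipulation itself can also contaminate control trials, because disinhibition may outlast the light. If responses are worse just after light trials, lower the power and lengthen the intervals. Strong silencing, even during a light check before acquisition, may also leave cortex bursty and poorly responsive for the whole session. This varies between labs, so check by comparing light-off bursting and responses before any illumination, after calibration and at the end. The same power suppresses differently in each mouse, so start dim and stop at the first clear rise in spontaneous firing.

The most useful addition is a five-minute online check before each experiment. Present 20 to 30 repeats of a strong stimulus without light, and proceed only if there is a clear, short-latency multiunit response. If there isn't, confirm stimulus delivery, wait and retest, then move the probe or try again the next day.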